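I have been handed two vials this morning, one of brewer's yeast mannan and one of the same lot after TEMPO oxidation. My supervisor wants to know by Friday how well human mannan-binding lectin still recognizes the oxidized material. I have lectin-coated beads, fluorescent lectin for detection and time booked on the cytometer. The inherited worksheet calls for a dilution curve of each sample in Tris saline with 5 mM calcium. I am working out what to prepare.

My signal will come from two calcium-dependent binding events, capture and detection. Carboxylated mannan can underperform at 5 mM even with calcium in enormous excess, so the worksheet could exaggerate its loss. I will titrate both vials at 5, 30 and 100 mM, with matching washes and detection buffers. For each level, I need the ratio of oxidized to native concentration at equal, unsaturated, blank-subtracted fluorescence. I expect only partial recovery. I will extend the series until the ratio levels off, and call only that remainder a loss calcium cannot reverse.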